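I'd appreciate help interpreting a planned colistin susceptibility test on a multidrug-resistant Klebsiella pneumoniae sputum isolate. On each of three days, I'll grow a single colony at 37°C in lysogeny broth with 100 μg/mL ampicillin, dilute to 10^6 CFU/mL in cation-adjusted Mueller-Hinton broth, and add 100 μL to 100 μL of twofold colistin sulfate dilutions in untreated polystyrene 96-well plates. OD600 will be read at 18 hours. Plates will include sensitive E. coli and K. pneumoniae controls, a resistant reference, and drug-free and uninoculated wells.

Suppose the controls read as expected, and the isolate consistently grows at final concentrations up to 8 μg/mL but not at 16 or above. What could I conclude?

Broth microdilution relies on an organism that grows rapidly and visibly in Mueller-Hinton broth, and K. pneumoniae is one of those it was designed for. Your colistin sulfate, cation-adjusted medium and untreated polystyrene match the reference conditions, and mixing equal volumes gives the correct inoculum of 5 × 10^5 CFU/mL.

The method also assumes that the drug stays available, whereas colistin sticks to plastic. That loss is proportionally greatest at low concentrations, and the breakpoints already apply to this type of plate. Making an isolate with an MIC of 2 μg/mL read as 16 would take an eightfold additional loss, which should show in your controls.

Ampicillin in the starter is nonstandard, but K. pneumoniae is intrinsically resistant through its chromosomal beta-lactamase. The drug is also diluted by roughly a thousandfold from a dense culture and acts on a different target, so it is not a credible cause of such a large shift. Just grow any ampicillin-sensitive controls without it.

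A mixed stock could let a resistant strain mask a sensitive one. However, you start from a single colony on each of three days, so a mixture would have to survive each pick and give the same endpoint. That is unlikely with well-separated colonies. A resistant minority arising within a clone is possible, but an endpoint MIC does not resolve that, and reproducible growth at 8 μg/mL would still be classified as resistance.

You could conclude that the isolate is colistin resistant, with an MIC of 16 μg/mL, well beyond both the EUCAST threshold of greater than 2 μg/mL and the CLSI resistance threshold of at least 4 μg/mL. The usual uncertainty of one twofold dilution would not change that. The result does not identify the mechanism, show when resistance arose or whether every cell shares it, or establish that 16 μg/mL kills the bacteria.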